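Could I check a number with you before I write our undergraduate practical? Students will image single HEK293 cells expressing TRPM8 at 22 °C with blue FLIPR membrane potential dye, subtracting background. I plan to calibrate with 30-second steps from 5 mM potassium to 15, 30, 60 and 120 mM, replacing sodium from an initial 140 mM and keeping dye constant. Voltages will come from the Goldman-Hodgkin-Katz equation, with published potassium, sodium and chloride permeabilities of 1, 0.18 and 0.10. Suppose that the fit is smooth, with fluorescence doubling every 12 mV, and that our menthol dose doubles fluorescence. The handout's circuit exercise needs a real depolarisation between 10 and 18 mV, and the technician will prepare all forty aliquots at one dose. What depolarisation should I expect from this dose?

The calibration says 12 mV, but we measured only fluorescence. The voltages came from borrowed permeabilities, and wrong ones could still give a smooth fit.

We can check against the dye's physics. It is generally understood to be a singly charged anion that partitions into depolarised cells. At 22 °C, its equilibrium concentration doubles every 58.5 × log10(2) = 17.6 mV. Incomplete equilibration, binding saturation or residual background would increase the voltage needed, so doubling every 12 mV is suspiciously steep.

Could our voltage axis be compressed? Assuming 30 mM internal chloride, the GHK numerator rises from 5 + 25.2 + 3 = 33.2 to 120 + 4.5 + 3 = 127.5. That spans 58.5 × log10(127.5/33.2) = 34 mV, or 34/12 = 2.8 doublings, for which the dye needs at least 2.8 × 17.6 = 49 mV.

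If our cells' relative sodium permeability were instead 0.05, the numerators would be 5 + 7 + 3 = 15 and 120 + 1.25 + 3 = 124.25. The span becomes 58.5 × log10(124.25/15) = 54 mV, giving a plausible 54/2.8 = 19 mV per doubling.

TRPM8 activity at room temperature would shrink the potassium responses, so it cannot explain the steepness. Oversubtracted background could, as could unusual behaviour of this proprietary dye. Menthol might affect fluorescence directly, but it was absent during calibration.

We should therefore expect roughly 20 mV, possibly more, which puts this dose probably above the handout's window. I am fairly confident that 12 mV is too low, though less sure of the replacement. Before the technician makes forty aliquots, we should current-clamp a few cells at 22 °C with this dose and lower ones, and choose the dose giving about 14 mV.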